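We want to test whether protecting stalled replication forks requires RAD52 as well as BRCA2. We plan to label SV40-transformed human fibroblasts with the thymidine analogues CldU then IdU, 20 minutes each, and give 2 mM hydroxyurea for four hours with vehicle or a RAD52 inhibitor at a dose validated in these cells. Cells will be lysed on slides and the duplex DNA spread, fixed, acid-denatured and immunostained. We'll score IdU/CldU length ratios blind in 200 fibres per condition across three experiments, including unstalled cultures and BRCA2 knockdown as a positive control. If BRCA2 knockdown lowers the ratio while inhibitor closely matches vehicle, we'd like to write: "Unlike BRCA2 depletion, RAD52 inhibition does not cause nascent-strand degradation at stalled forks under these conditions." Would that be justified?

If RAD52 inhibition leaves nascent DNA intact, IdU tracts will keep their length during hydroxyurea treatment and the ratio will match vehicle. The question is whether degradation could give the same result.

An inactive inhibitor is unlikely at a dose validated in these cells. Unstalled cultures reveal effects on the starting ratio, blinding addresses scoring bias, and a clear BRCA2 effect across three experiments would show that shortening is detectable.

What remains is what a tract physically represents. Each fork makes two daughter duplexes, one carrying the nascent leading strand and the other the nascent lagging strand, and both are labelled over the same interval. Lysis and spreading on a slide involve no thorough protein digestion, so the sisters can be expected often to remain side by side and appear as one fibre. Acid denaturation comes after fixation, exposing the analogues without moving the sisters apart.

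If both nascent strands are degraded, that fibre shortens. If only one is degraded, its intact sister still marks the full length. The tract might be dimmer, but its IdU/CldU length ratio would be unchanged. Extensive loss of one strand could therefore closely match vehicle, however many fibres were scored.

The BRCA2 control does not resolve this, because loss of both strands would lower its ratio even if the assay were blind to loss of one. Nothing stated requires RAD52 inhibition to produce the same kind of damage. Strand-selective loss is only a possibility, but it is one that the proposed sentence denies and the experiment cannot exclude.

The sentence is thus not justified as written. The experiment should proceed as planned, with that outcome reported as: "Unlike BRCA2 depletion, RAD52 inhibition did not detectably shorten nascent tracts in DNA spreads under these conditions; degradation confined to one nascent strand is not excluded."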